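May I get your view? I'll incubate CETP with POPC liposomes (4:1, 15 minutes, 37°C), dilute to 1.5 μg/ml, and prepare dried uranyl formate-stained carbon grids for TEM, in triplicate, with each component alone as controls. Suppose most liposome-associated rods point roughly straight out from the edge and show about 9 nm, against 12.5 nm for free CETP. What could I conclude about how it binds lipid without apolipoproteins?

If this picture turned out wrong despite clean controls, the likeliest culprit would be grid preparation. Your single-component grids would show that liposomes don't sprout rods and that free CETP keeps its length, but they can't show what adsorption and drying do to a complex.

For that to reverse your conclusion, drying would have to take unbound or side-bound CETP and consistently stand it end-on at the rim. Chance neighbours should lie at varied angles and retain their full 12.5 nm, and they should be sparse at 1.5 μg/ml. Protein bound along its concave face should mostly look tangential or be hidden. Uranyl formate also fixes proteins quickly, before drying. Some distortion is likely, but it would be an improbable source of rods that are both predominantly radial and consistently shortened.

The missing 3.5 nm is more vulnerable, because a smaller artefact would matter. Tilt alone would require about 44 degrees out of the grid plane, which is a lot for rods settling on carbon and should generally give a broad spread of lengths. However, a flattened liposome edge or its rim of stain could plausibly hide a nanometre or more of the base. That would alter the inferred depth while leaving the end-on arrangement intact. A tight distribution near 9 nm, independent of liposome size and stain depth, would favour real insertion.

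You could reasonably conclude that CETP binds a phospholipid surface directly, without needing apolipoproteins, and does so mainly through one end, with its long axis pointing outward. The shortening is consistent with that tip penetrating the surface, with roughly 3 to 3.5 nm obscured, but I would report this as an apparent depth. Length alone won't tell you whether the N- or C-terminal barrel is inserted, or whether lipid is transferred. Domain-specific antibody labelling could identify the end, and cryo-EM would refine the depth if you need it.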